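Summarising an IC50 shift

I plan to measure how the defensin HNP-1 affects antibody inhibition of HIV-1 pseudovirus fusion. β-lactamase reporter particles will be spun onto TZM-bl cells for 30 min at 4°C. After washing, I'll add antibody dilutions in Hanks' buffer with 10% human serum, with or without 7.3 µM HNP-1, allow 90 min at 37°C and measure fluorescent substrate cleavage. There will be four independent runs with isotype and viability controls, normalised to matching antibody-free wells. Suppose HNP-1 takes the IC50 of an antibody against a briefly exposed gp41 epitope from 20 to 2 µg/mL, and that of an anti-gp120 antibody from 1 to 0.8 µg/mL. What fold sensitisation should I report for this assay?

Follow one of your particles through the run. During the cold spin it attaches but cannot fuse, and after washing it is still waiting at the surface when antibody and HNP-1 arrive. On warming, Env engages its receptors, briefly exposes gp41 and refolds. If HNP-1 prolongs that exposure, the gp41 antibody gains binding time, while an antibody whose gp120 epitope is already accessible gains little. Your numbers fit that picture, although they don't prove the mechanism.

A slowed particle might also miss the 90-minute cutoff, so HNP-1 could lower the signal by itself. Your matching antibody-free wells divide that out, provided enough signal remains to fit a curve, and a general loss of signal wouldn't shift one antibody tenfold while barely moving the other.

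The particle also meets more CD4 and CCR5 on TZM-bl cells than on most natural targets, and may enter at a different rate or by a different route. That could change the size of the effect in primary cells, but both of your arms use the same line and your claim concerns this assay, so it doesn't alter the ratio.

Report IC50 without HNP-1 divided by IC50 with it: 10-fold sensitisation for the anti-gp41 antibody and 1.25-fold for the anti-gp120 antibody, the latter being little or no change. Give each as the geometric mean of the four paired ratios with its confidence interval, specifying TZM-bl fusion with 7.3 µM HNP-1 in 10% human serum.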